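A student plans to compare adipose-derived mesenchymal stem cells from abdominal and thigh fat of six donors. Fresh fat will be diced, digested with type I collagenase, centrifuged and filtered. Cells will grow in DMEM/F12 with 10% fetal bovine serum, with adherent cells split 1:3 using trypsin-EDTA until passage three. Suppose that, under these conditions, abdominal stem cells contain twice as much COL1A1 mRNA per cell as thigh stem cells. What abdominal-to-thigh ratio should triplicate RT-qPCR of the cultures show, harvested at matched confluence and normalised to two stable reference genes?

The obvious expectation is a ratio of about 2:1. With stable reference genes and efficient amplification, twice as much COL1A1 mRNA per cell gives a normalised Ct about one cycle lower in the abdominal cultures.

This could be undone if much of the RNA came from other cells, since collagenase also releases endothelial and blood-lineage cells. These express little COL1A1, so they would dilute the signal. To erase a twofold difference, however, they would have to supply roughly half the RNA in the abdominal cultures and almost none in the thigh cultures. Most blood cells are removed with the medium, macrophages barely expand, and endothelial cells compete poorly in DMEM/F12 with serum alone. Three 1:3 splits allow the stromal cells to outgrow them, and both depots undergo the same selection. Even a 5% contribution confined to the abdominal cultures would only lower the ratio to about 1.9.

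The original expectation therefore holds, and RT-qPCR should show an abdominal-to-thigh ratio of about 2, with some scatter among the six donors.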